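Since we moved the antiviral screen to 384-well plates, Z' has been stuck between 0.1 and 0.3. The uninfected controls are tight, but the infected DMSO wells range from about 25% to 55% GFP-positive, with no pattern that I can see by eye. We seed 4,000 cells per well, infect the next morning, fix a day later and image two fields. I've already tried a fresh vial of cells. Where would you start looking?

I'd start with the two fields, because they cover only a small part of the well at higher magnifications, and both cells and infection can be patchy. Reimage an existing plate across whole wells, aiming for at least 1,000 cells each. If the spread collapses, sampling was the problem and you just need more fields or a lower-power objective.

If it persists, suspect virus delivery next. Small additions are imprecise and mix poorly in 384-well plates, so dilute the virus to add 10 to 20 µl, prime thoroughly and spin briefly. A dye plate will expose dispensing errors, and plotting infection by tip and dispensing order can reveal patterns you can't see by eye.

Then plot percentage infected against nuclear count. A correlation points to uneven seeding, so keep the suspension mixed and rest plates for 30 minutes at room temperature before incubating. Check that DMSO delivery is consistent too. Your tight uninfected controls don't exclude any of these, since they read zero regardless.

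If your virus fuses and kills cells, also check the low-reading wells for GFP-negative clusters of nuclei, since dying syncytia can lose GFP and score as uninfected. If they're common, fix earlier and score syncytia from the nuclear stain alongside GFP.

For the next run, try 2,000, 3,000 and 4,000 cells against three virus doses, with at least 16 wells each. Aim for 60 to 70% infection, which widens the window without saturating it. At your current mean of about 40%, a Z' of 0.5 needs an SD below roughly six percentage points.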